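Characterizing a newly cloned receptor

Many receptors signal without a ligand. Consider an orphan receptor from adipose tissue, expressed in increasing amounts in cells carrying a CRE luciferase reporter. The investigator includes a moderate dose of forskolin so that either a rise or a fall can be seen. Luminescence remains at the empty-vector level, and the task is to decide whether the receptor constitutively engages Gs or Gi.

Neither pathway has been excluded, because their opposing effects on adenylyl cyclase can cancel. A receptor engaging both may stimulate at low background activity, inhibit at high activity and appear idle between. Therefore, titrate it at zero, submaximal and high forskolin (initially 0, 5 and 50 µM), calculating fold response as receptor signal divided by matched vector signal. Then isolate each pathway: pertussis toxin uncouples Gi/o to reveal Gs, while Gαs/olf knockout reveals Gi. Validate both interventions with known receptors. How often cancellation occurs is unknown, so each flat result needs its own test.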